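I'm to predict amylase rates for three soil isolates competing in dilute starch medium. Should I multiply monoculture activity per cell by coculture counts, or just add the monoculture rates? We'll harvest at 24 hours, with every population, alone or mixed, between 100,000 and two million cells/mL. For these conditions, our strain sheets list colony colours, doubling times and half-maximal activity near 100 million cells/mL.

The first option carries a per-cell figure from one density to another. That goes wrong when output levels off between them: growing strains get too much credit, shrinking ones too little, and the errors look like interactions.

But my densest population reaches only a fiftieth of the half-saturation density, K. Scaling gives (K + mixed count)/(K + solo count) times the correct contribution, which at worst is about 2% off. Activity is effectively proportional to abundance here, whereas adding monoculture rates would ignore population shifts of up to twentyfold.

I'll divide each monoculture rate by its count, multiply by that isolate's coculture count, and add the three products.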